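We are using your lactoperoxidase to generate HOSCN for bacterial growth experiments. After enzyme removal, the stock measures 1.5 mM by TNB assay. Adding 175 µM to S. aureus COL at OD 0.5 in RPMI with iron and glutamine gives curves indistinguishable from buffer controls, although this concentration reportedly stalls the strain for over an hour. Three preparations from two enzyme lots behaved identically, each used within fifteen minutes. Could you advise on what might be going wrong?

The likeliest cause is the RPMI, since matching results from two lots make faulty enzyme unlikely. COL is much less sensitive to HOSCN in supplemented RPMI than in LB, so 175 µM can stall it in LB yet leave your curves unchanged. The reason is uncertain.

For the quickest diagnosis, test one fresh preparation at 0, 175, 350 and 700 µM in both media, with matched buffer volumes. A stall at 175 µM in LB alone implicates the medium. In that case, switch to LB or, if you need RPMI, use the lowest dose that stalls growth without reducing colony counts.

If either medium needs an impractical dose, we would check the following.

- Bicarbonate-buffered RPMI can approach or exceed pH 8 when shaken in air, leaving less of the membrane-permeant HOSCN. Measure the pH at dosing, and hold it near 7.2 with 25 mM HEPES in bicarbonate-free RPMI, or use 5% CO2.
- The dose per cell may be low, because S. aureus actively reduces HOSCN. Check your protocol's wavelength, since OD600 0.5 means more cells than OD500 0.5, and try half your density.
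- The stock may be overestimated. Use 14,150 M⁻¹ cm⁻¹ at 412 nm and divide by two, since each HOSCN oxidises two TNB. Add catalase before filtration to remove leftover peroxide.
- Supplements may consume the dose, so omit any ascorbate or added thiols and keep iron at low micromolar levels. Spike cell-free medium and buffer, then assay with TNB at 0 and 15 minutes against matched blanks. Faster loss in medium indicates quenching.

If no dose works even in LB, try a fresh COL stock and a second strain.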